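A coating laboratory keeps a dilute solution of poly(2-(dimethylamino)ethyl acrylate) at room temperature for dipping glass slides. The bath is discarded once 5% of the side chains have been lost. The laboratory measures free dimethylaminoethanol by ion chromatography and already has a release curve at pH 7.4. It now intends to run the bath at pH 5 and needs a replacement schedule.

Most people would first divide the known rate by 250, allowing tenfold per pH unit. That promises months from a bath that lasts days. This polymer's hydrolysis is not proportional to bulk hydroxide, possibly because neighbouring amines alter the ester's surroundings. Expect only a six- or sevenfold slowdown initially, and about twentyfold in the slower phase that follows.

Measure the rates in the pH 5 bath itself. Take samples immediately, several times on the first day and daily for at least a week. Separate and analyse each promptly, and check the bath's pH, since the polymer can overwhelm a weak buffer.

Convert the chromatographic results to the released fraction x, and plot −ln(1 − x) against time. Fit an early slope k1 and a later slope k2, meeting at a time t1, usually near one day. The budget B is −ln(0.95), or 0.051, less the starting value on that plot. If B ≤ k1·t1, replace the bath after B/k1. Otherwise, replace it after t1 + (B − k1·t1)/k2. Use upper confidence bounds for both slopes, and confirm with a separate bath aged to that limit.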